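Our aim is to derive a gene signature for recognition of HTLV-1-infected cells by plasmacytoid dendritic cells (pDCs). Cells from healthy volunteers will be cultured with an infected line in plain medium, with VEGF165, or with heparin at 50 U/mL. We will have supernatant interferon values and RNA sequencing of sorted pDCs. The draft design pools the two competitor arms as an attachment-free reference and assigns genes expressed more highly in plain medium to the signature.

The reference must be validated before sequencing, because every gene's score depends on it. The draft pool would combine two conditions that do not block sensing. VEGF165 reduces binding of free virions to T cells, but does not lower binding, interferon or transmission with infected cells. Heparin at the proposed dose increases pDC contacts and interferon, with no detectable change in transmission. Interferon-driven genes could thus drop out of the signature or take the wrong sign.

The arms will be kept separate, and an arm with the envelope's receptor-binding domain (RBD), a known inhibitor, will be added. Validation will proceed in this order.

1. We will trace each inhibition claim to the form of virus tested and the time of reagent addition.
2. We will seed 20,000 pDCs with 20,000 infected cells and harvest supernatant at 20–24 hours. Each competitor will be tested across doses against the same donor's untreated wells. This also checks our cells, as the heparin increase apparently comes from one line.
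3. We will assay transmission to reporter T cells alongside, again including RBD.
4. We will measure the pDC response to a TLR7 agonist with and without each competitor. A shift suggests direct action on pDCs, which could contaminate the signature.
5. We will incubate 40,000 pDCs with 100,000 fluorescent infected cells for 4–5 hours in low-adherence plates, fix them and stain for CD123. Imaging flow cytometry will give conjugates as a share of conjugates plus single cells, compared within the line.

An arm qualifies as a reduced-sensing reference only if interferon declines and the agonist response is maintained. It will be described as reducing transmission only if the reporter assay shows that. Flat or higher values beside an effective RBD control rule out a block for that outcome and dose.

Because the cause of heparin's effect is unknown, genes it changes will not be attributed to attachment. The primary contrast will be plain medium versus RBD, paired by donor.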